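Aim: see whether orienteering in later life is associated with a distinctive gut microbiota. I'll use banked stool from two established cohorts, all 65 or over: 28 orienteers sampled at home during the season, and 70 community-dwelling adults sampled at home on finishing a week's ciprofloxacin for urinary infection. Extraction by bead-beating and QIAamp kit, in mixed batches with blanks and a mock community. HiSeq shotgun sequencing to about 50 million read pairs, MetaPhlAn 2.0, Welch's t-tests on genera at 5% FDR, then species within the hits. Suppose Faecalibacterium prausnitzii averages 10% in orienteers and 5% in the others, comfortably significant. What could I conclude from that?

I'll follow the F. prausnitzii from gut to percentage. Before any stool is collected, all 70 comparison subjects have had a week of ciprofloxacin, which reaches high concentrations in the colon. Although it is a poor clinical drug against anaerobes, it substantially disturbs the gut community, and Faecalibacterium is commonly depleted. Sampling at the end of the course allows no recovery. Could that account for a halving? Easily, I think.

Next, the stool travels from home to freezer, where other organisms can overgrow and lower this one's share. Different cohort protocols could contribute, though probably less than the antibiotic. Extraction and profiling also miss some DNA, but mixed batches should spread those losses similarly across groups. Neither blanks nor the mock community can reveal what happened before extraction.

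I could conclude only that relative abundance differs between these cohorts, most plausibly because ciprofloxacin lowered it in the comparison group. I couldn't attribute it to orienteering, and adjustment cannot separate the two because treatment and group coincide. I would need similarly aged non-orienteers, with comparable health and sample handling, and both groups free of antibiotics for at least three months, preferably six.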